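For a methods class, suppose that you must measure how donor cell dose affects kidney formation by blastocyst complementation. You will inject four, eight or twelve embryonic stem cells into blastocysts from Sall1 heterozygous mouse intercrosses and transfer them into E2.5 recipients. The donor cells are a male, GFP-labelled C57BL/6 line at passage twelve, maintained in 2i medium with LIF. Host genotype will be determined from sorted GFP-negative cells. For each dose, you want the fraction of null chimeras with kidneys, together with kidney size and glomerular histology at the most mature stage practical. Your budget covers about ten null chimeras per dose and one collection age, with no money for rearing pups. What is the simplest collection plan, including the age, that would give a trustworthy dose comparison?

I want the most mature kidneys available without rearing, which suggests collecting newborns. But Sall1 nulls without kidneys die soon after birth, and even those with donor-derived kidneys may fail to nurse, because Sall1 also acts outside the kidney. Mothers may eat dead pups before I find them. If those losses depend on rescue or dose, my denominator would be biased. Collecting just before birth avoids that risk.

Would that be too early for histology? By E18.5, kidneys are readily measured and their deeper glomeruli have capillary loops. Nephrogenesis continues after birth, so another day would not give me adult structure anyway.

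Could the age be ambiguous? The blastocysts are about a day ahead of the recipients, but implantation follows the uterus, so I would use the recipient's clock. Donor sex, passage and medium are shared across doses and do not confound the comparison.

Genotyping sorted GFP-negative cells largely removes the problem of donor wild-type alleles. However, donor cells that silence GFP or contaminate the sort could make a highly chimeric null look heterozygous, so a quantitative allele assay is worthwhile.

I would collect everything by caesarean at E18.5, sixteen days after transfer, since 2.5 + 16 = 18.5. With one quarter expected to be null, I need about 10 × 4 = 40 chimeric fetuses per dose, spread over several recipients. I would record implantations and resorptions, weigh every fetus, and genotype sorted liver cells regardless of kidney appearance. Blind to dose, I would score kidney presence among all null chimeras, measure size relative to body weight, and fix the kidneys for glomerular histology.

I am confident in that collection age. I expect higher doses to rescue more often, possibly with more fetal loss, but ten null chimeras per group will reveal only large differences.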